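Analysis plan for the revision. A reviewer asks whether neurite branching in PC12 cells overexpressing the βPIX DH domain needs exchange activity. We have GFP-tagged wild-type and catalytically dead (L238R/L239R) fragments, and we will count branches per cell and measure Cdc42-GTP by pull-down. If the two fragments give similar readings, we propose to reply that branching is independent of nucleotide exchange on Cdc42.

In PC12 cells, the overexpressed βPIX DH domain raises active Cdc42 even when it is catalytically dead, probably by releasing endogenous exchange factors from inhibition by myosin II. Similar branching could therefore show that the fragment's own catalysis is dispensable while leaving Cdc42 fully involved.

Our baseline for both fragments will be GFP alone, transfected and harvested alongside them. For each culture, we will divide Cdc42-GTP by total Cdc42, then compare that ratio and the branch count with the GFP values. We will also immunoprecipitate endogenous βPIX with an antibody binding outside the DH domain and compare myosin IIB per recovered βPIX across the three groups.

Will this settle the matter? The GFP baseline can be relied on to expose effects that the two fragments share. Results differ between labs, so our own measurement must tell us whether Cdc42 activity rises here. The immunoprecipitation is worth trying as support, although reduced association would not prove that freed exchange factors activated Cdc42.

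If both fragments increase branching over GFP, we will reply that branching does not require the fragment's own exchange activity.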